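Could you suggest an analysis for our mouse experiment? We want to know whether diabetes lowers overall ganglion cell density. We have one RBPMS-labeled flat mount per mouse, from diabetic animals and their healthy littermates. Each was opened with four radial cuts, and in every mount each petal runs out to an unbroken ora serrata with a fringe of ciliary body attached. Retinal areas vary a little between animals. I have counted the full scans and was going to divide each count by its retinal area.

Your calculation is the right one. It becomes misleading when dissection removes different amounts of the sparsely populated outer retina, which pushes density up and total counts down. In that case you would have to compare a region, aligned on the optic disc, that survived in every eye. Your petals all reach an unbroken ora serrata, where the neural retina ends, so each mount already represents the same anatomy. Cropping would only throw away peripheral cells that belong in your answer.

I would proceed as follows:

1. Trace the retina along the ora serrata, blind to group, leaving out the ciliary body and the spaces between petals.
2. Verify the counts by hand in a few central and peripheral fields from each group.
3. Divide each retina's count by its own area.
4. Compare the groups with the mouse as the unit, and give the difference with a confidence interval.

Include totals and areas in the report. With complete retinas, the totals are meaningful, and they will help you distinguish a change in cell number from a change in eye size or shrinkage.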